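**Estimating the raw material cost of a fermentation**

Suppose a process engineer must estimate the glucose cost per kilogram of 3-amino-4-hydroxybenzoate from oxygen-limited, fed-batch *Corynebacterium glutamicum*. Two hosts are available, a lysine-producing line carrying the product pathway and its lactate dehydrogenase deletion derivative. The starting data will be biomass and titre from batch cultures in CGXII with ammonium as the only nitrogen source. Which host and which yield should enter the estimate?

In this medium, the deletion strain grows poorly yet makes more product than its parent, so selecting on biomass would mean costing the inferior host. Adding urea improves its growth, for unknown reasons. The evidence covers one strain, and urea's own effect on production is unsettled. Therefore grow both hosts with and without urea, in replicate under equal aeration, measuring biomass and titre. If growth improves without loss of titre, give both urea in fed-batch. Choose on fed-batch titre and yield in the same medium, then divide the glucose price per kilogram by the winner's mass yield.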